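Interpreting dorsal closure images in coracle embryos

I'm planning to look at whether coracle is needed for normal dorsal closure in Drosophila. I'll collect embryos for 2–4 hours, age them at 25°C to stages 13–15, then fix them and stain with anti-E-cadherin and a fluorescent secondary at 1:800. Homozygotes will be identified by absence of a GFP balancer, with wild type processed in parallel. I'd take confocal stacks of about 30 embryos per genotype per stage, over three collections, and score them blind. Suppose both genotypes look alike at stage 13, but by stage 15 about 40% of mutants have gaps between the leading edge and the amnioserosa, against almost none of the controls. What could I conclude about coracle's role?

I picture a leading-edge cell during closure. It is stretching dorsally, tensioned by its actomyosin cable and pulled by the contracting amnioserosa. If its attachments are weak, they could hold at stage 13 and fail as that loading continues.

Could my handling produce the gaps instead? The cell next goes through dechorionation, heptane and formaldehyde, devitellinisation and washes. During the first steps it remains supported inside the vitelline membrane, and fixation arrests its movements within minutes, far faster than closure proceeds. By the time it meets the roughest handling, it is crosslinked. Fragile mutant tissue could still tear more readily, but handling would have to split this particular boundary in about 40% of late mutants while sparing younger mutants and parallel controls. That is less likely than failure under the embryo's own sustained tension, and it would itself imply weakened tissue. Retracted, reshaped cells around the gaps would support separation during life, as would a short live E-cadherin recording.

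I would also stage by gut and head morphology, since delayed closure could make mutants look younger. Delay alone would not explain the gaps, though, because the two tissues normally stay attached throughout.

I would conclude that coracle is needed for normal dorsal closure, particularly for maintaining the integrity of the epidermis–amnioserosa attachment in its later stages, with an incompletely penetrant defect. The normal appearance at stage 13 suggests that the interface forms and then fails. These images would not establish which tissue needs Coracle, or whether it acts directly on adhesion.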